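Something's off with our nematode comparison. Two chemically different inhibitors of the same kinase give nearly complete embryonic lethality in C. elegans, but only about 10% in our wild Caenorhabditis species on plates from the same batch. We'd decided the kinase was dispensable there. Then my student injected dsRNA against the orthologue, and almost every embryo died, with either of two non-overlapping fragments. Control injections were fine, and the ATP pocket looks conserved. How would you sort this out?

I'd trust the RNAi and treat the kinase as essential in the wild species. Two non-overlapping fragments make an off-target effect unlikely, whereas two inhibitors can easily fail for the same reason. Killing C. elegans embryos shows that the plates are active, but says little about inhibition inside the wild species, so the 10% probably just understates its dependence.

Most likely too little drug reaches the embryos. Species can differ in uptake, efflux and metabolism, and wild worms may avoid the treated lawn or carry bacteria that degrade compounds. The quickest test is to inject each inhibitor into the gonad, with vehicle controls and C. elegans alongside, and score embryos in successive windows of a few hours. Lethality resembling the RNAi phenotype points to delivery. In that case, bleach the strain clean and try a dose series up to tenfold higher on killed bacteria or in liquid.

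Survival after injection is less informative, so follow it with LC-MS on washed adults and, if possible, a substrate phosphorylation readout. Comparable drug levels with persistent phosphorylation suggest a less sensitive enzyme, which residues outside the pocket can cause. Comparing the recombinant kinases would test that.

If phosphorylation disappears and embryos still live, the protein may be needed mainly as a scaffold, which a kinase-dead knock-in, maintained as a heterozygote, would test.

Meanwhile, film early divisions in C. elegans after drug and after RNAi. If the defects differ, the original drug lethality may have been off-target.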